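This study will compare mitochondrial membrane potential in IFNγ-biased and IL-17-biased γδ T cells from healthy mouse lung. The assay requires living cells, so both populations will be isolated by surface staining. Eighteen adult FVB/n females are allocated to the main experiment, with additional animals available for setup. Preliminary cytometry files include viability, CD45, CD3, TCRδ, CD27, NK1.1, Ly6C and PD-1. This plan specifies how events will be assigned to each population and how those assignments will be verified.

Sorting data arise from antibodies binding surface proteins, and cytokine bias is inferred from the subsets that usually carry those proteins. For NK1.1, that inference depends on strain. It is higher on CD27⁺, IFNγ-biased cells in C57BL/6J, but on CD27⁻, IL-17-biased cells in FVB/n. The latter include Vγ6⁺ cells, the largest lung γδ subset, so conventional NK1.1 selection would probably fill both arms of this comparison with IL-17-biased cells. Assignment will therefore rest on CD27.

1. Lungs will be combined into independent pools, assuming about 5,000 recovered γδ cells per lung, with CD27⁺ cells in the minority.

2. The parent population will be viable singlet lymphocytes positive for CD45, CD3 and TCRδ.

3. A fluorescence-minus-one control will define the CD27 threshold. All positive events will enter the IFNγ-biased arm, and negative events will enter the IL-17-biased arm.

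4. NK1.1 positivity will not be required, because it would reduce recovery and could concentrate Vγ6⁺ contaminants. NKG2D, CXCR6, ICOS, JAML and PD-1 will not replace it, as all favor CD27⁻ cells in both strains.

5. Because evidence for the reversal is limited, setup will include plots of each candidate marker against CD27, alongside C57BL/6J lung if available.

6. The CD27⁺ product will be inspected for CD3-bright, PD-1-high events. More than a few will prompt a review of the gates for Vγ6⁺ contamination.

7. Aliquots of kept and excluded cells will receive PMA, ionomycin and brefeldin A for three hours before intracellular staining for IFNγ and IL-17A. A further gate, such as Ly6C, will be adopted only if its improvement in purity outweighs the loss of cells.

8. Membrane potential will be compared between arms within each pool, with the pool as the replicate.

The report will describe the populations as enriched, since some CD27⁻ cells express Ifng. Whether NK1.1 status predicts IFNγ secretion among FVB/n CD27⁺ cells remains unknown.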